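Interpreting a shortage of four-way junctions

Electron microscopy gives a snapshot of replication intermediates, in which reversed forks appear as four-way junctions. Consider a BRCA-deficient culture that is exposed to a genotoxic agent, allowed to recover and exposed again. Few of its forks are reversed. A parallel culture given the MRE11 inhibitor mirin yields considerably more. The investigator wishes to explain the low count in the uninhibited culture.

The earlier exposure matters because it can elevate PRIMPOL repriming, which competes with reversal and leaves gaps behind forks. Reversed forks could therefore have been degraded or could seldom have formed. Mirin cannot separate these explanations, since MRE11 also acts on the gap-forming pathway. Inhibiting it suppresses detectable gaps and may shift forks toward reversal. Of the four steps below, the first two carry most weight.

First, measure degradation with DNA fibers under the microscopy treatments. For cisplatin, label with IdU for 20 minutes, then CldU plus drug for 60 minutes, and measure IdU tracts on two-color fibers. Challenge alone is the positive control and should cause roughly 30% shortening that mirin prevents.

Second, count reversed forks without mirin in BRCA-proficient cells, ideally isogenic, where protection lets the count reflect formation. Four samples cover the design: challenge alone and pre-dose plus challenge, in each genotype. Proficient cells adapt less strongly, so replicate enough to detect a fall of about a third.

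Third, score internal single-stranded gaps on daughter arms in every sample, leaving out those at the junction. Repriming can roughly double the gapped fraction. If mirin lowers it, the inhibitor is doing more than protecting regressed arms. Confirm gaps by S1 nuclease shortening of fibers.

Fourth, test the cause genetically. PRIMPOL depletion should restore degradation in pre-dosed deficient cells, while overexpression in proficient cells should increase gaps and reduce reversal.

Low reversal and shortened tracts, both rescued by mirin, support degradation. Intact tracts, extra gaps and reduced reversal in protected cells support suppressed formation, even when mirin restores the count. Reversal percentages with and without mirin establish only mirin sensitivity.

This reasoning rests on few cell lines, so check it in your own. Redirection is a hypothesis, and mirin might instead prevent gap enlargement. Fibers also miss short resection, so intact tracts exclude only extensive degradation.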